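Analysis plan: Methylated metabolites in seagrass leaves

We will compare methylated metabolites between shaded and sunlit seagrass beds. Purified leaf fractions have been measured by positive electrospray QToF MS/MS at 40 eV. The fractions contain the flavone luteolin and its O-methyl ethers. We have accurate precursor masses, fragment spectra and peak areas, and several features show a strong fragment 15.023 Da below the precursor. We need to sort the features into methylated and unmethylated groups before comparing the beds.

A hasty result would count methyl-free compounds as methylated if their ring system could itself release •CH₃. That happens with pyrroloiminoquinone alkaloids, whose core apparently rearranges near 40 eV, so their assignment needs formulas, core fragments shifted by CH₂ and reference spectra. Our fractions contain flavones, which lack that core. Methoxy flavones readily lose •CH₃ by direct cleavage, whereas luteolin mainly loses water and CO or undergoes ring cleavage. We will therefore read methyl loss in the usual way.

1. We will check mass accuracy against the calibrant and search each spectrum for a loss of 15.0235 Da.

2. Features with a clear loss will be annotated as methyl ethers, with the routine precursor formula check. Protonated luteolin is calculated at m/z 287.0550, and a monomethyl ether at 301.0707 should give 286.0472.

3. We will sum peak areas within each group, normalise to dry leaf mass and compare the beds.

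Positional isomers will be named only where a standard matches in retention time and spectrum.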